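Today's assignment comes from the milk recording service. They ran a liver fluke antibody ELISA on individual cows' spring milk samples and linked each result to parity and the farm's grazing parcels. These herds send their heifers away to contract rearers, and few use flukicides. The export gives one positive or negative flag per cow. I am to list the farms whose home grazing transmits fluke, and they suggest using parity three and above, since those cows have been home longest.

A quick ranking would put farms with safe home grazing on my list because their rearer has fluke. Milk antibodies reflect blood antibodies and are no better at dating infection. An untreated cow loses most of her flukes within two years, yet the last few can sustain a response. Apparently this can keep many cows positive for years, so I cannot dismiss it as the odd straggler. Fading within about six months is something I would expect only after effective dosing.

First I need histories by cohort, covering the rearing site, milking parcels, dry-period fields and treatments.

Next I will recover the plate readings and calculate S/P% as 100 times corrected sample optical density divided by corrected positive control optical density. I want first-lactation and oldest cows sampled before turnout. Second-season heifers will need blood tests, which I will keep on their own scale.

Then I will request coproantigen tests or egg counts from the cows. These tell me whether flukes are alive, though an old fluke can give a positive too.

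With those in hand, I can plot milk values against age within each farm. Weak to moderate readings that tail off, with little shedding, point to the rearer. Readings that remain high in the oldest cows, with strong antigen and several shedders, point to reinfection. I have no validated threshold, and the persistence evidence is observational and narrow, so I cannot simply subtract an expected carryover percentage.

My check will be cows that test negative in spring, confirmed on serum. I will retest them at housing and collect faeces in winter or spring, because antibodies emerge in two to four weeks, antigen in six to eight, and eggs afterwards. Conversion without outside exposure puts a farm on the list. No conversion means low risk that season, to be revisited after exceptional rain.

Listed farms need adult control, while those with only heifer infection should concentrate on rearing. All should track bulk milk antibodies.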